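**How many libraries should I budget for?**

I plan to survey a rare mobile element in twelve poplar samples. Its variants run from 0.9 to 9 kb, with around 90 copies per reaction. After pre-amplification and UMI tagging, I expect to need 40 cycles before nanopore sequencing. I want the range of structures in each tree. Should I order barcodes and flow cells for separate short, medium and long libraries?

**Best answer**

That budget assumes that a small edge, repeated many times, must end in a monopoly. The size of the edge is usually a guess, though, and exponentiating it ignores whatever changes when a process is halted and begun afresh.

Your short variants have the edge, but its effect may be far smaller than calculated, so you could triple your libraries for nothing.

Before ordering, pilot one unfractionated sample in four ten-cycle rounds of long-range PCR. Between them, use 1.0× beads and pass one-third of the eluate into new mix. For proviruses in human DNA, this supplies enough for ligation and preserves 0.7–10 kb products, probably through fresh reagents and removal of primer artifacts. That isn't established for poplar, so compare your deduplicated lengths with a few limiting-dilution products. If the long variants hold up, budget without size classes.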